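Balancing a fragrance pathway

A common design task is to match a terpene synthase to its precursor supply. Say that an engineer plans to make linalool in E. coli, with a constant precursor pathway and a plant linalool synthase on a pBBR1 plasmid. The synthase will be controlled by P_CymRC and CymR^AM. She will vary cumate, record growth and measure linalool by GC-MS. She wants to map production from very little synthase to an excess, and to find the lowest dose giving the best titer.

A useful map must sample the low and middle levels of the enzyme. The evolved repressor makes this difficult: its S110G and A171V substitutions lift expression in the absence of cumate and jointly steepen the response to small additions. A flat production curve might then suggest that synthase level hardly matters, when low levels were never reached.

The remedy is to reverse both substitutions within the existing cassette. With serine at 110, alanine at 171, the codon-optimized gene and P_CymRC, the circuit regains a broad response and has less background than the canonical design.

Characterize both versions with GFP in triplicate, using 2.5 to 200 µM cumate and an ethanol-matched zero. After 24 hours at 37°C in LB (0.5% NaCl), compute (fluorescence − blank fluorescence)/(OD600 − blank OD600). Prefer the revertant when it shows lower background and adequate induction.

Residual synthase can be active below the detection limit of a blot, so establish the baseline by GC-MS of uninduced cultures against a synthase-free strain. Then run the production series and select the lowest dose that reaches the best titer.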